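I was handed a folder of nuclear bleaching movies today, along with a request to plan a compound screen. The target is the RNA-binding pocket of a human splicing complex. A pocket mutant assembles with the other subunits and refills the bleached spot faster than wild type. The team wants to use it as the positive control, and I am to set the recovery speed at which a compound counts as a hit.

My threshold is meaningless if this mutant is fast because it dropped a protein partner, since a clean pocket blocker might then change nothing. I remember that influenza PB2 F363A assembles normally yet loses most RNA polymerase II association and speeds up, whereas F404A keeps both association and normal mobility. I will therefore run replicate pull-downs and compare endogenous spliceosomal partners per recovered complex with wild type. I will also measure RNA binding and splicing myself, because reported defects, like F404A's, vary between labs. Only a binding-dead mutant with intact partnerships should set my threshold.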